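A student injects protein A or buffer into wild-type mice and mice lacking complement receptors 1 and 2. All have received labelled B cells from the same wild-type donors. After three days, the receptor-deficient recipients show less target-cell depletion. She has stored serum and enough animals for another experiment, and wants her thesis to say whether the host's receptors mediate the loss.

Question 1. Most people would first check that the strains have similar total IgG, then credit the receptors. Why is that insufficient?

Answer. Protein A must form complexes with host IgG. Lifelong receptor loss may shift the subclass mixture without changing the total, and poorer complexes could account for the whole difference.

Question 2. Which experiment separates the explanations?

Answer. She should supply both strains with identical IgG. Each mouse, including buffer controls, receives 1 mg of one polyclonal human batch intraperitoneally, 24 hours before cell transfer. Monoclonals risk fatal reactions. She challenges four hours after transfer and harvests at 72 hours, running unsupplemented groups alongside if numbers allow. For each strain and IgG condition, depletion is 1 − (treated target recovery / mean buffer recovery). She reports the strain gap with its confidence interval.

Question 3. What may she conclude?

Answer. Should the gap remain, receptor involvement gains support. Should it vanish, the receptors are unnecessary under these conditions. Calling the knockouts' antibodies abnormal would still require measuring them, and looking for a small, masked contribution would require a submaximal challenge.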